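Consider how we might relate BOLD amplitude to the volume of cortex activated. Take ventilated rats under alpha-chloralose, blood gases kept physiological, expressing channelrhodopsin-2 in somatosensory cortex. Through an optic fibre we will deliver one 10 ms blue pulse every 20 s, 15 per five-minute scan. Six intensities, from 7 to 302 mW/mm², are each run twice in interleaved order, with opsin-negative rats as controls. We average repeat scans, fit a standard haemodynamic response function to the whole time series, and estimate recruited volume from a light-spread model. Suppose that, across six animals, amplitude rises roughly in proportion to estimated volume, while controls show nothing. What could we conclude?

Let's start with what we are fitting. The standard haemodynamic response function was developed in awake humans and assumes a peak at about five to six seconds. Rat cortex responds faster, peaking at roughly three to four seconds, with a narrower response. If we use the human default, we will underestimate amplitude, perhaps substantially.

Does that distort our relationship? If the response keeps its shape, the fit captures the same fraction at every intensity, so the slope changes but proportionality survives. To manufacture the trend, timing would have to shift enough to change that fraction severalfold. With an identical brief pulse, stable physiology and 20 s for recovery, we expect only modest shape changes. These could bend the line a little, which we can check against the trial-averaged peaks.

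Next we look at the horizontal axis. Volume is calculated from intensity, and brighter light also drives already recruited cells harder. A 10 ms pulse allows only one or a few spikes per cell, so additional recruitment probably supplies much of the increase across this fortyfold range, although we cannot separate the two exactly.

So we can conclude that the response depends on the opsin and grows roughly in proportion to modelled recruited volume, consistent with local contributions adding approximately linearly under these conditions. The flat controls exclude heating and other direct light effects as its source. We would use a rat response function or the measured time courses before quoting an absolute signal change per cubic millimetre, and describe that volume as an estimate.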